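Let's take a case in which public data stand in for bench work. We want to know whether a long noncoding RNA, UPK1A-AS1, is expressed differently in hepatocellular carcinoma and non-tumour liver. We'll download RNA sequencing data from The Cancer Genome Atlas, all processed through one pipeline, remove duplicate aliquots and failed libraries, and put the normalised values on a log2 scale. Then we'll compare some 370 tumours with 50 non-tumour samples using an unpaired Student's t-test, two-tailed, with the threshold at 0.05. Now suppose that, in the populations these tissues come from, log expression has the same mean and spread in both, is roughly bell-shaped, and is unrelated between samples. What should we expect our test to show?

With the same mean in both populations, the null hypothesis is true, so any gap we see between the sample means comes from sampling alone. We might wonder whether comparing 370 samples with only 50 distorts the test. Unequal group sizes do mislead Student's test when the variances differ, because the pooled estimate is dominated by the larger group. Here the spreads are equal, and the values are independent and roughly normal, so the imbalance does no harm to our error rate.

Our statistic will therefore follow, very nearly, a t distribution with about 418 degrees of freedom. The standard error of the difference is about 0.15 standard deviations, so the two means will usually lie within 0.3 standard deviations of each other. Across repeated samples, our p-values would be spread evenly between 0 and 1.

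We should expect no significant difference in UPK1A-AS1 expression between tumour and non-tumour liver, with about a 5% chance of a false positive, equally likely in either direction.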